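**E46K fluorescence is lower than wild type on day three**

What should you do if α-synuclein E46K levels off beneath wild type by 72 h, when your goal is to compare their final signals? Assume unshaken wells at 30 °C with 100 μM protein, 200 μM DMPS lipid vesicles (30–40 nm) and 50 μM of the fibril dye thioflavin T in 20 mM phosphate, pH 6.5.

The usual reaction is to remake the protein or record it as a weak aggregator. Neither is justified yet. Here E46K stalls temporarily, remaining under wild type at 100 h before reaching roughly 50 or more times its signal at 400 h, for reasons still unclear.

**Extend the run.** Read every 20 minutes until 400 h. Ending at 200 h loses about nine-tenths of the signal.

**Check the setup.** You need foil-sealed triplicates with and without lipid, plus a late-rising control such as the G51D variant. Saturation mimics a plateau, so check headroom and begin by trying wild type below 1% of range. Restart if necessary.

**If nothing rises late,** the control has failed. Review the protein, vesicles and reader, and repeat.

**If E46K rises late,** verify well volume, protein integrity and fibril presence, repeating after any fault is fixed. Measure remaining soluble protein if you need yield. Once the checks pass, confirm with an independent preparation and schedule future runs beyond the last transition.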